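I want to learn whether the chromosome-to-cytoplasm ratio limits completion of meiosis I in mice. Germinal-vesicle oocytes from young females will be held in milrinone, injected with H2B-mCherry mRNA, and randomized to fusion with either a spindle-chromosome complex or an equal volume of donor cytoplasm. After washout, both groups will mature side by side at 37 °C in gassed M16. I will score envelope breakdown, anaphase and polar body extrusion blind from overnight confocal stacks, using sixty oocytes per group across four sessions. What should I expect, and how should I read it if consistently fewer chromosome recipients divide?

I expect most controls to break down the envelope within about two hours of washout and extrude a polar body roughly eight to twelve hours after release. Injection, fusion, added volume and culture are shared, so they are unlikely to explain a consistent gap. Filming needs separate thought, because the light excites a label on the very material I am adding. Would the gap still be there if I were not watching? Oocytes with extra fluorescent chromatin might suffer more damage, or have less reserve for coping with a night on the stage. That is only a possibility, but identical settings, thriving controls and four agreeing sessions would all be compatible with it.

Polar body extrusion can be scored without a movie. In every session, I will therefore leave half of each injected and fused group in the incubator, score them when their filmed siblings finish, and verify segregation on chromosome spreads. I will then compare the control-minus-recipient gap with and without filming, giving a confidence interval because the halves are small.

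Whatever deficit remains without filming can be attributed to the transferred complex, with the ratio as one candidate cause. A clearly larger deficit on the microscope would point to heightened sensitivity to imaging. The movies alone cannot establish an intrinsic defect.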